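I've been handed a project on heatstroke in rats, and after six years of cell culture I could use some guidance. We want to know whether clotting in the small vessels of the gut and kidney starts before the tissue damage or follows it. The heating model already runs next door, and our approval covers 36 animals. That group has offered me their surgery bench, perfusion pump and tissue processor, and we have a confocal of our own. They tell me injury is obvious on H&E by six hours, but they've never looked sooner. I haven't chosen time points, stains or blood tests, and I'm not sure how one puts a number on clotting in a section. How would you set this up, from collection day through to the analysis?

I'd run a terminal time course with six rats each at the end of heating and 0.5, 1.5, 3 and 6 hours, plus six unheated shams. Randomise across days and record core temperatures.

Skip the perfusion pump and heparin, because flushing can remove the early, loose clots you want and make clotting seem to start later. Under terminal anaesthesia, draw blood into citrate for PT, aPTT, fibrinogen and thrombin-antithrombin complexes, EDTA for platelets, and a serum tube for creatinine. Tie off one renal pedicle, then promptly immerse 3 mm kidney slices and opened jejunum and ileum in formalin for 24 hours. Gut autolyses quickly, so fix it first. Freeze spare tissue.

Stain adjacent paraffin sections with H&E and for fibrin, platelets (CD61) and endothelium (CD31), using rat-validated antibodies. Martius scarlet blue is a cheap cross-check, but can miss fresh fibrin.

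On coded slides, sample 20 fields systematically per region and report the percentage of small vessels or glomeruli containing platelet and fibrin aggregates. Set thresholds on shams with the same delay to fixation, since unflushed vessels contain ordinary blood that can clot after death. Score injury separately, using the Chiu scale for gut and percentage of damaged tubules for kidney.

With each rat as one replicate, compare when each measure rises above sham and whether clots adjoin damage. Clotting that comes first would justify an anticoagulant experiment to test causation.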